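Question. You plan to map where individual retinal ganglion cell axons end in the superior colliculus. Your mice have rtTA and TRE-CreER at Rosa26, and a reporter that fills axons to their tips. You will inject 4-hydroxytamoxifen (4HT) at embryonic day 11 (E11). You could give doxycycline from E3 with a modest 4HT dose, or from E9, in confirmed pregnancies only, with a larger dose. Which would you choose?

Model answer. Faint terminals often limit such mapping, but this reporter fills the entire axon.

The options differ in how long a regulated promoter lies dormant, and the second assumes that a stronger downstream stimulus can offset the wait. Dormancy during development can, however, leave a promoter uninducible, probably through epigenetic silencing, so that the stimulus has no target.

An E9 start would leave 4HT with hardly any CreER to activate. Few or no axons would be labeled even at the larger dose, and the confirmed pregnancies would be wasted.

Choose E3. For this driver, doxycycline must begin at about E2–E4 to give sparse labeling, although recombination is triggered only at E11. Treat all plugged females, piloting 1 mg/mL in water until E12. Check doxycycline-only litters for background, and then tune the 4HT dose until single axons can be followed, leaving the starting day unchanged.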